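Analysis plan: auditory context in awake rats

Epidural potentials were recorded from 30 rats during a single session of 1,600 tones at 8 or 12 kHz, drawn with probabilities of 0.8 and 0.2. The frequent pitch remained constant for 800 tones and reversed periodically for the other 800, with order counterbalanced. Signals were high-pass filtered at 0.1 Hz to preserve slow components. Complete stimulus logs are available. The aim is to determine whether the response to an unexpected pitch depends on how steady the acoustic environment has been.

Only 800 tones per context are available to estimate a difference between two difference waves, in signals that still contain drift. Trial retention will therefore strongly affect sensitivity. The usual requirement of five identical preceding tones could produce a convincing overall mismatch response while missing its smaller change with context.

1. In both contexts, the primary analysis will define a deviant as a pitch change after at least two identical tones. The standard will be the third tone of each run, which gives the same minimum history and similar counts.

2. We will count eligible trials in the logs and again after artefact rejection. For N independent tones with probabilities p and q, a minimum run of k yields about N(pᵏq + qᵏp) deviants. That predicts 128 per context for two and 53 for five.

3. Channels and latency windows will be fixed in advance from rat auditory physiology, since the human window near 200 ms cannot be assumed to apply.

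4. For each rat, we will calculate deviant minus standard in each context and subtract the reversing result from the constant one. With single-trial noise σ and cell counts n, this contrast has standard error σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), so the shorter minimum should reduce measurement error by about a third. We will test the mean contrast against zero across animals.

5. The five-tone rule will serve as a sensitivity analysis. A similar estimate with a wider confidence interval will suggest lower power.

6. We will repeat the comparison with preceding run lengths matched across contexts, to assess whether local repetition accounts for it.

7. The filter will remain unchanged, because stronger high-pass filtering can distort components and shift effects.

Support for the two-tone minimum comes from one human paradigm. We will therefore report both estimates, whatever they show.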